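Glance at malaria parasites glowing with QUMA-1, and you might announce that they're full of four-stranded RNA. After all, that's what this dye shows in human cells. But in fixed parasites much of the glow comes from DNA, as digesting the DNA away reveals.

Or take the mouse colon, where the accepted marker recipe for dendritic cells also gathers certain macrophages. It takes two further markers, CD14 and CD26, to tell them apart. Both tests have been moved somewhere that contains a second thing able to pass them.

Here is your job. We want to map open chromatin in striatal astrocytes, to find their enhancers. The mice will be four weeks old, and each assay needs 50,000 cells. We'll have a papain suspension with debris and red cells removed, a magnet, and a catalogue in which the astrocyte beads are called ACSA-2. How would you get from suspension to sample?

If you simply order those beads, you have your dye, your marker recipe: one test deciding identity. Whatever else passes will contribute its own open chromatin, and you'll publish another lineage's enhancers as astrocytic. Nor can you separate the sources afterwards in a bulk sample, so act before lysis.

The analogies can't name the intruder. It happens to be O4-positive oligodendroglia, probably because some bear the ACSA-2 antigen. They can form a third of the eluate, with astrocytes at only about 60%. So begin with anti-O4 beads, fifteen minutes, cold. Wash, load the column, and save what flows through, along with the washes. Now add ACSA-2 beads and select on a new column. Plan for about 85% astrocytes and 6% O4-positive cells, but the evidence is thin, so stain an aliquot to see what you've got.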